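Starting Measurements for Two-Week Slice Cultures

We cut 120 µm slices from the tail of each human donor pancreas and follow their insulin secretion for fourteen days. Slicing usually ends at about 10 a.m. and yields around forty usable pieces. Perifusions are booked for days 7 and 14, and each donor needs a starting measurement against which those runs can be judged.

1. Book the starting run for the next day. Cutting temporarily reduces glucose responsiveness, and washout alone does not seem to restore it, so a same-day reference makes later cultures look too good.
2. Rest slices for about 24 hours at 30 °C in coated, gas-permeable dishes, with at most three in 1 mL. Oxygen from below protects their cores.
3. Renew the slice medium, including protease inhibitors, every 8–12 hours to restrain self-digestion.
4. Shake for 60–90 minutes in 3 mM glucose Krebs buffer at 37 °C, then flush three or four slices per chamber for 90 minutes at 100 µL/min. This settles basal release.
5. Sample each minute through 3, 16.7 and 3 mM glucose, then 30 mM KCl, to test both glucose sensing and depolarization-evoked release.
6. Normalize to mean basal insulin and compare curve areas within each donor, because individuals differ greatly. Check raw values for leakage.
7. When tissue allows, also run adjacent slices on cutting day. Evidence for recovery is limited, and 24 hours may not be optimal.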